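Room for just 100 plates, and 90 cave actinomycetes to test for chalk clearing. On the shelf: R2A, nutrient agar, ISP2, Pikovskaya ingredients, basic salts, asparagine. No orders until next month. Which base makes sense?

I'd use minimal chalk agar without sugar, paired with the same plus 5 g/l glucose. Glucose can suppress clearing by cave Streptomyces on minimal medium, though a few need it. Other genera may differ, so run both. Per litre, use 0.5 g each of asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g chalk and 10 g agar. Nutrient agar tends to go alkaline, and your other media contain glucose.

Spot four isolates per plate, once on each medium, which takes 46 plates. Swirl while pouring thinly, include uninoculated plates and an acid producer if you have one, and incubate bagged at 28 °C (25 °C if they prefer), reading weekly for four weeks. Check beneath the colonies too.

That leaves about 50 plates to confirm positives singly, try negatives on Pikovskaya with 3 g/l chalk replacing the tricalcium phosphate, and retry poor growers on R2A with chalk and 5 g/l extra glucose.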